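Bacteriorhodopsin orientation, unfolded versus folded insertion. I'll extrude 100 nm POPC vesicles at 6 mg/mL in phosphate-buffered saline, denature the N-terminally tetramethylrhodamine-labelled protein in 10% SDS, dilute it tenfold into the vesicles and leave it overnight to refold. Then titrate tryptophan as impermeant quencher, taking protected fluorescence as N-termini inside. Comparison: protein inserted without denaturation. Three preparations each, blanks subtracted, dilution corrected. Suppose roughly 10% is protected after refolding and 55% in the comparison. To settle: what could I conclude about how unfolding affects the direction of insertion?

Protection reports orientation only if the vesicles stay sealed, so start with what the dilution delivers. Tenfold dilution leaves 1% SDS, about 35 mM, against roughly 7 mM POPC. That is far above the critical micelle concentration in saline, and about five detergent molecules per lipid. You would need to be well below one per lipid to trust the barrier. Expect mixed micelles, perhaps with leaky remnants, and nothing removes the SDS overnight. Tryptophan could then reach nearly every label, giving about 10% apparent protection whichever way the protein would have inserted.

Tryptophan is also a modest quencher with limited solubility, so residual fluorescence can reflect incomplete quenching. This could account for the 10% and inflate the 55%, though it is secondary to losing the vesicles.

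You could therefore conclude nothing about how unfolding affects direction. The 55% is compatible with mixed orientation, if those vesicles are sealed, but the 10% most likely reflects solubilisation. Confirm this by adding 1% SDS to the comparison sample, where protection should collapse. Then redesign with SDS at roughly 0.01% or less, matched in both arms, checking refolding and retention of an encapsulated dye. Removing SDS after solubilisation would re-form vesicles, but would measure orientation during reconstitution instead of insertion into an existing bilayer.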